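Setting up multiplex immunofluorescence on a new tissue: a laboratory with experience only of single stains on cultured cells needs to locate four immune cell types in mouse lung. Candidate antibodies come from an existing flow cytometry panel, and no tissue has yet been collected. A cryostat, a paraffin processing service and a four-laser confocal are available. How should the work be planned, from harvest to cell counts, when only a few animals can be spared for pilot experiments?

I'd use lightly fixed cryosections and validate each antibody singly before combining them. Flow clones often fail in paraffin, which is best kept as a fallback with antibodies validated for it.

1. Choose markers that work in tissue, such as CD3, B220, Ly6G and CD68. Four lasers comfortably give DAPI plus three markers, so use two panels on adjacent sections unless your confocal can separate a fifth dye.

2. Pilot with two mice, taking spleen as a positive control. Perfuse with PBS. Inflate one mouse's lungs with 2% paraformaldehyde, fix for two to four hours, cryoprotect in 30% sucrose overnight and freeze in OCT. Inflate the other's with 1:1 OCT and PBS and freeze unfixed.

3. Cut 10 µm sections, fixing the unfixed ones in cold acetone for ten minutes. Block with serum and Fc block, then test antibodies at 1, 5 and 10 µg/ml overnight at 4°C.

4. Use direct Alexa Fluor conjugates, since many clones are rat and PE and tandems bleach quickly. Put the weakest marker in far red, away from lung's green autofluorescence.

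5. Scan sequentially, with unstained, single-stain and minus-one controls.

6. Sample fields systematically, count blind in QuPath and check against manual counts. Report cells per tissue area, excluding airspace, with each mouse as one replicate.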